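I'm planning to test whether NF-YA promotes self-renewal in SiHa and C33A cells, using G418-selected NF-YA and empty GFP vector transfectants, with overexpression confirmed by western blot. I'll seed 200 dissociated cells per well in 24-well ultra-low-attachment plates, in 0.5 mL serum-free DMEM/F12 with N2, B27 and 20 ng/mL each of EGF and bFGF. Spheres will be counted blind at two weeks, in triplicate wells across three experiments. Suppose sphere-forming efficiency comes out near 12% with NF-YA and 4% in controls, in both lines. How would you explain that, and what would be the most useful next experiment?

The likeliest explanation is that NF-YA increases the fraction of cells with sphere-initiating, stem-like capacity. Next, dissociate the primary spheres and replate equal numbers of viable cells for secondary and tertiary rounds.

Clumping could inflate counts in crowded cultures, but you have only 0.4 cells per microlitre, or roughly one per square millimetre, in both groups. Occasional mergers are unlikely to turn about 8 spheres per well into 24, consistently across two lines and three experiments. Primary spheres show that cells can survive and proliferate in suspension. An advantage that persists through serial passage would show that they also regenerate sphere-forming cells, which is the defining feature of self-renewal.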